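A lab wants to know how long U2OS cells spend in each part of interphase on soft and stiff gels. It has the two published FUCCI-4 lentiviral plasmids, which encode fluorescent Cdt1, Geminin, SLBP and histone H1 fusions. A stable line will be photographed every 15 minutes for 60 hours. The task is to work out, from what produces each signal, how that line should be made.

Timed degradation makes Geminin low in G1, intermediate in S and highest in G2, while Cdt1 marks G1 and SLBP falls after S. Three colors therefore determine interphase stage, and H1-Maroon1 adds only mitotic condensation.

Measured durations, however, include any delay the reporters cause. Limited evidence suggests stable H1-Maroon1 slows U2OS proliferation. It follows that you should excise it before packaging, then verify growth against parental cells.

Cdt1 and SLBP also accumulate when cells never enter S. Hence exclude the brightest double-positive cells when sorting, since they are often quiescent or senescent.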